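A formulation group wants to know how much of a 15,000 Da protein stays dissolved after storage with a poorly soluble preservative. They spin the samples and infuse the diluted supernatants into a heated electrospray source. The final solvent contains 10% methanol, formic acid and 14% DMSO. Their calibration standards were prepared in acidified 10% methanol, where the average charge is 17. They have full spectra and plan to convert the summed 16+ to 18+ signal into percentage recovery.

Electrospray distributes a protein among several charge states, each appearing at m/z = M/z + 1.007, where M is the average mass without any cofactor released by acid. In the linear range, each intensity is I(z) = k × c × p(z). Here c is concentration, k is the overall response, and p(z) is the fraction of signal at charge z.

Summing over a window gives S = k × c × P, where P is the fraction captured. Reading a sample against the standards therefore multiplies its true concentration by the sample-to-standard ratio of k × P. Recovery is correct only if that ratio is one.

Here it probably is not. Despite its low volatility, DMSO near 14% can remove two or three charges from an acid-unfolded protein. P then falls for the original window, and dissolved protein appears to be missing. The remedy follows from the equation.

1. Estimate the new average as 17 × 0.85–0.9, or about 15. Provisional ions are 14+, 15+ and 16+, at m/z 1072.4, 1001.0 and 938.5.
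2. Measure a control in the exact sample solvent with the final source settings, recording every charge state. This matters most, since the estimate has a narrow basis and findings vary between laboratories.
3. If DMSO varies among samples, scan that range. Merge a constant protein flow with DMSO and diluent streams at constant total flow, correct for dilution and transit delay, and flush between runs.
4. Calculate the average charge, Σ(zI)/ΣI, and select the three adjacent states with the greatest sum. Check that they contain the tallest peak and beat both neighbouring selections.
5. Remake the standards in the sample solvent, including 14% DMSO, so that the solvent affects k and P equally in both.
6. Read concentrations from that curve, correct for dilution, and calculate recovery as 100 × final concentration/starting concentration.
7. Flush and repeat a DMSO-free standard to detect carryover.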